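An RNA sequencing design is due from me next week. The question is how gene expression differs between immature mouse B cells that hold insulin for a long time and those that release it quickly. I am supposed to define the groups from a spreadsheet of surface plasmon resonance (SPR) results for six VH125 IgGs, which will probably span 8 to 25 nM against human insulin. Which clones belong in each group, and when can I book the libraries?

Every contrast will depend on those group labels, and the spreadsheet could give me them backwards. In this antibody family there is a pair whose weaker member by SPR, by about twofold, holds insulin roughly ten times longer on B cells. If my clones behave like that, I would credit brief binding with changes that accompany long binding, and deeper sequencing wouldn't rescue me.

All six are likely to survive a coarse SPR cut, so my best bet is to label them by how they behave as receptors. I'll express them beside a nonbinder and use a Fab stain to select one shared window of surface immunoglobulin. A titration of singly biotinylated insulin on ice will give occupancy, as specific signal over its plateau. For retention, which defines my groups, I'll chase bound label with excess unlabeled insulin, fit signal = background + amplitude × exp(−koff × t), and calculate the half-life as 0.693/koff.

Any claim about capture in mice must wait for the same order at 37 °C with mouse insulin. I'll group by half-life on cells and book the libraries afterward.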